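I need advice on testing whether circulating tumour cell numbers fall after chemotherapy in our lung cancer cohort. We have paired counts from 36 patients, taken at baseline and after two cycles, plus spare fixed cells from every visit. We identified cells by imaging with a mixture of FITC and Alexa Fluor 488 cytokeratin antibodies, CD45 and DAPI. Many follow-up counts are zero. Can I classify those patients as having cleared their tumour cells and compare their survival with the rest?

Establish what a zero means before grouping anyone. A mixture of direct conjugates can leave around nine in ten weakly expressing cells undetected, even with wide isoform coverage. If the cells remaining after treatment carry less cytokeratin, dimming will look like clearance. I would recount both visits using a secondary antibody to amplify the signal.

1. Obtain unlabelled CK3-6H5, AE1 and AE3, all mouse IgG1, an IgG1-specific secondary, and the IgG2a CD45 clone 5B1. A general anti-mouse secondary or an IgG1 CD45 antibody would give leukocytes a false cytokeratin signal.
2. Start with control material stored like your spares. Immobilise the fixed cells and permeabilise them. Work at room temperature in PBS with 1% BSA, 0.05% Tween 20 and Fc receptor block.
3. Add the primaries for 30 minutes, trying 5 µg/mL first, and wash three times.
4. Add Alexa Fluor 488 anti-mouse IgG1 (10 µg/mL), 5B1-PE (about 1:11) and DAPI (0.5 µg/mL) for 20 minutes. Wash three times and image.
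5. Settle concentrations, exposures and cutoffs using your weakest relevant line, unspiked donor cells and a sample lacking cytokeratin primaries.
6. Run replicate spikes of about 10, 100 and 1,000 cells per line. Check linearity and calculate percentage recovery as 100 × detected / spiked. If it is low, count cells before staining and compare both stains on matched aliquots to separate loss from faintness.
7. Stain the patient spares and score nucleated, cytokeratin-positive, CD45-negative cells with those settings locked.

Use the new counts for the paired comparison, and measure survival from the follow-up draw. Call the zero group "not detected". You may still miss a quarter to a half of dim cells, and all cells without cytokeratin. Those expectations rest on limited work with cultured cells, so report your own recovery and allow that patient cells may behave differently.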